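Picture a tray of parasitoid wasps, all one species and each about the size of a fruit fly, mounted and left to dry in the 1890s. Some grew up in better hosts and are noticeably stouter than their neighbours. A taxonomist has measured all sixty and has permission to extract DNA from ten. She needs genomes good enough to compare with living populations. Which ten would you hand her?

Grab the ten biggest, and you may have picked the worst DNA in the tray. A stout body may stay wet longer and decay further, and in insects this tiny, preservation seems to trump starting mass. A one-milligram Drosophila male can give a good genome after two centuries. So lean towards small wasps, and hold most of your spare sequencing for the large ones. Now, we're borrowing from flies, and experience varies between labs. Check it by sequencing a few of each size shallowly, then let insert length, mapped fraction and duplication guide your remaining picks.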